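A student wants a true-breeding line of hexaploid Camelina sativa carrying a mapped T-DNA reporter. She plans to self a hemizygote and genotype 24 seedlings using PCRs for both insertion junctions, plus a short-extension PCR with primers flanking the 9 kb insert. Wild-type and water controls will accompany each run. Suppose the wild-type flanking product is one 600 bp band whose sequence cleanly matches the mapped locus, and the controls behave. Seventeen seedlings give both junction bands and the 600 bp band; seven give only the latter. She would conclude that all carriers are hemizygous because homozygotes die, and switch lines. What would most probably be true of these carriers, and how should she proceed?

Seventeen carriers to seven noncarriers looks like the 2:1 ratio of a recessive lethal, but it fits 3:1 about equally well. The real evidence is that no carrier lacks the 600 bp band. With viable homozygotes and a working assay, that would happen about once in a thousand tries, so I doubt it is bad luck.

Yet lethality sits poorly with camelina. Its three similar subgenomes usually cover for a disrupted gene. Could homozygotes be alive and still give the band? My first thought is amplification of the homeologs. The clean sequence argues against routine coamplification, which should give mixed peaks, although a nearly identical copy could hide, or a mismatched one could amplify once the preferred template is gone. Clean water controls make contamination unlikely, and a short extension should not cross 9 kb.

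The sequence, however, came from wild type, and says nothing about the transformed chromosome. T-DNA integration can duplicate and rearrange neighboring DNA. If a duplication spans both primer sites, the insertion chromosome would carry both junctions and an intact 600 bp template. Every carrier would then look hemizygous while every control behaved. That fits these facts without requiring an indispensable gene in a hexaploid.

I think it probable that roughly a third of the carriers, about five or six, are viable homozygotes. I am less sure of the band's source, though I lean toward a duplication. She should keep the line, self the carriers, and score about 20 offspring from each with a junction PCR. A hemizygote has only about a 0.3 percent chance of giving 20 carriers out of 20, so a family with no segregation is very likely the true-breeding line she wants.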